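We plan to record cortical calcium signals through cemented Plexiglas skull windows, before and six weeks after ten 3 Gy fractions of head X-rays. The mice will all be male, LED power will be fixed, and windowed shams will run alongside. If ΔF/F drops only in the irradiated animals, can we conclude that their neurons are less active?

Your treatment reaches both the thing measured and something used to measure it, and a change in either moves the result. Enzymologists meet this when an ACAT inhibitor lets cholesterol build up beside the enzyme, inflating its apparent recovery after washout.

Your second variable is the window, and the expected error is downward. Simple dimming cancels in ΔF/F, but blur and background don't, so optical loss could masquerade as neuronal loss.

This course can degrade implanted Plexiglas and cement windows, though evidence is slim and the mechanism unknown. Sham windows escape exposure, so those data alone couldn't support your conclusion. Irradiate first, then implant, perhaps 7–14 days later as health permits. Drop the baseline and compare against randomized, age-matched unirradiated mice, implanted and imaged on the same days.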